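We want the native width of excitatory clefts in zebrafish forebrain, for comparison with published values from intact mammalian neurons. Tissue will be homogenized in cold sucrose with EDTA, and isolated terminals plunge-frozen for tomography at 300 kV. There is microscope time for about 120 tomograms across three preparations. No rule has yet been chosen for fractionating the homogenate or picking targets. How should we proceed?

The plan sets a distance from disrupted material beside one from whole cells. Whenever a junction is pulled out of its surroundings, its two faces may remain connected and yet move, so a difference due to handling can pass for a difference in biology.

Homogenization leaves some terminals facing a closed postsynaptic compartment and others facing only an open sheet. The latter are thinner and more inviting to image. If fish behave like rats, favouring them would inflate the width and suggest a false species difference.

In rat hippocampus, open sheets can lie about 40 nm from the terminal, around 30% beyond the intact 31 nm, with the postsynaptic density apparently unharmed. Sealed compartments lie at about 32 nm. These figures rest on little evidence, so the fish experiment must carry its own control.

Start with a spin of 800 g for ten minutes, and confirm that the supernatant contains both forms. Collect both from every preparation. Before measuring, follow each postsynaptic membrane through the volume and label it sealed, open or uncertain. Use the same membrane landmarks as the published work, report each class separately, and see whether any open-minus-sealed difference repeats. Use the sealed value for the species comparison once it agrees with a few intact fish synapses.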